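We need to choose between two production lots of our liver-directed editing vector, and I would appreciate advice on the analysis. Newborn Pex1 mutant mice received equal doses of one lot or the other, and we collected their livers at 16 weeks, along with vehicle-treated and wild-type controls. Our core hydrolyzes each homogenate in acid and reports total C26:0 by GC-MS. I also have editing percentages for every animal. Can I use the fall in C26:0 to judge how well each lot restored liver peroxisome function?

Most people would compare each lot with the controls and read a larger fall as better rescue, and that is the right plan here.

That reasoning becomes unreliable when the readout is C26:0-lysophosphatidylcholine, a minor pool that can remain at untreated levels in a well-corrected liver. Your core, though, hydrolyzes the tissue and sums free and esterified chains. Total hepatic C26:0 responds to restored oxidation in hepatocytes, and it should approach wild type by this age if roughly half of the liver alleles are corrected.

First confirm that vehicle and wild-type livers are clearly separated. For each lot, calculate (vehicle − treated) / (vehicle − wild type) from the group means. Zero means no rescue and one means full rescue. Resample animals within groups to obtain confidence intervals for each lot and for their difference, then plot individual C26:0 values against editing. If a lot gives high C26:0 and low editing, conclude that it corrected the liver poorly. If both lots reach wild type, report that this dose does not distinguish them.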